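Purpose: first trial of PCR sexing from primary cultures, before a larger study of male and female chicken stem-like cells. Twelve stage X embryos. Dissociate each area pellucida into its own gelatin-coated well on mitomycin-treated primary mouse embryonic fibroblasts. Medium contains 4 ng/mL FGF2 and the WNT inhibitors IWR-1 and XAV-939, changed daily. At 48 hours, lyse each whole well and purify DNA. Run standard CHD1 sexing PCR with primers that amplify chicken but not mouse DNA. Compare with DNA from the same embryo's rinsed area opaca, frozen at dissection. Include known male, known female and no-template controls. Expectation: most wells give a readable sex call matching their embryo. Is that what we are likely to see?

CHD1 sexing needs only a modest amount of amplifiable chicken DNA from one individual, so the first issue is whether enough remains after 48 hours. A stage X area pellucida supplies on the order of ten thousand cells or more. Dissociation will kill some, and medium changes will remove unattached ones. Even if only a tenth remained and none divided, you would have about a thousand cells, or 2.5 ng of DNA. A tenth of that contains about a hundred copies of each sex chromosome in a female, which is a workable PCR input.

Your medium might not keep these cells stem-like over the long term, but differentiated cells carry the same sex chromosomes. Only near-total loss would defeat the assay, and that is unlikely within two days on feeders with FGF2. The WNT inhibitors are more likely to affect cell state than to empty the wells.

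Unlike the blood or feather samples normally used for sexing, your lysate may be mostly mouse. However, your primers do not amplify mouse DNA, so the feeders cannot contribute a sex band, whatever their own sex. A well of feeders should supply too little DNA to overwhelm the reaction, and that DNA can help as a carrier during purification. Purification also removes medium components that might inhibit PCR.

Could a readable call still be wrong? Maternal material could add a W band to a male sample, but the reference tissue is rinsed, the cultures have their medium changed, and embryonic nuclei should greatly outnumber any stray maternal ones. Extra sperm carry only Z, so they cannot create a W band and are too few to hide one. Loss of the W band from a female is mainly a risk with very little template, and comparison with the area opaca would reveal it. That tissue comes from the same zygote, making it a valid reference, while your controls cover band identity and reagent contamination.

Yes, you are likely to see readable, matching calls in most wells, perhaps with an occasional weak result from a poorly attached culture. Go ahead with the trial as planned.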